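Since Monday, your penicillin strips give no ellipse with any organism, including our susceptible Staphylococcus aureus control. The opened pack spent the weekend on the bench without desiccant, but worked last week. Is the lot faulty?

Probably not. The likeliest cause is moisture damage to that pack over the weekend. Penicillin breaks down readily when damp, especially at room temperature, and good results last week suggest the lot was sound when you opened it. Stop using the pack, because drying or refreezing will not restore it, but label it and keep it until this is settled.

The quickest check is to test a strip from that pack beside one from an unopened, properly stored pack of the same lot, adding another lot if you have one. Use a fresh overnight culture of your control at McFarland 0.5 on Mueller-Hinton agar, and incubate at 35 °C for 16 to 20 hours. S. aureus ATCC 29213 should give 0.25 to 2 mg/L. It is a weak beta-lactamase producer, so its ellipse is modest, but it should be clearly there. Include a penicillin disc with ATCC 25923 as an independent check if you can.

If only the opened pack fails, storage is the cause, and you can discard it and carry on with the rest. If the unopened pack also fails while another lot works, the lot or its storage history is suspect, so send technical support the lot number, expiry date, temperature records and plate photographs with a replacement request. If everything fails, check the control's identity and purity, the agar and the inoculum. Also confirm that strips are going on with the scale facing up, particularly if someone new started on Monday.

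Hold any penicillin results obtained with that pack since the weekend, and repeat or correct those already reported, as they will look falsely resistant. Until a pack passes quality control, use a validated disc or broth method, or refer urgent isolates.

Store opened strips airtight with active desiccant at the temperature on the label. Let the container reach room temperature before opening, about 30 minutes from the freezer, because condensation does the same damage.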